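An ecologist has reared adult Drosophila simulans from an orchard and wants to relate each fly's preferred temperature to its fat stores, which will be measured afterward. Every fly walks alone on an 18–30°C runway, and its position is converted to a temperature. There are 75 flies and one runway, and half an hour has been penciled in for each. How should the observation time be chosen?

Each fly is alone, whereas half-hour waits come from group assays. A reading reflects individual preference, unfinished searching and a rise through the day. In lone melanogaster, searching largely ends by three minutes. Waiting longer therefore removes little error, while stretching the session increases the daily rise. So read the temperature once, at three minutes, without tracking. With handling time h in minutes, a fixed two-hour window holds 120/(3 + h) flies, or 24–30. Evidence is thin and simulans may differ, so first check that readings at 3, 10 and 20 minutes agree.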